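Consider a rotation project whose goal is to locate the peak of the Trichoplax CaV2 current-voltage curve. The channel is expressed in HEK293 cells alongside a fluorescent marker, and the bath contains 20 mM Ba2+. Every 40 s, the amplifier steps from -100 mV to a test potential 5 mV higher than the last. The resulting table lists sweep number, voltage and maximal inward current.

Let F(V) be the current magnitude that a fresh cell would give at voltage V. The table contains M = A × F(V), where A is the fraction still available. Reading M as F assumes that each rest restores A. For this channel in Ba2+, however, A falls with successive pulses, even with 60 s at -100 mV.

In an ascending series, A thus becomes a decreasing function of voltage, and the measured slope is M′ = A′F + AF′. At the true peak, F′ is zero, leaving M′ = A′F, which is negative. The measured curve is already falling there, so its maximum lies at a more negative voltage. Reversing the order would merely reverse the bias.

The remedy must make A constant. Insert a 50 ms step to -200 mV before every test potential, with no gap between them, and keep the 40 s rests. These settings are empirical, and the reason they stop the decay is unknown.

Test the result by repeating +10 mV while monitoring leak. If amplitudes hold steady, M is proportional to F, and you can expect a peak near 0 mV.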